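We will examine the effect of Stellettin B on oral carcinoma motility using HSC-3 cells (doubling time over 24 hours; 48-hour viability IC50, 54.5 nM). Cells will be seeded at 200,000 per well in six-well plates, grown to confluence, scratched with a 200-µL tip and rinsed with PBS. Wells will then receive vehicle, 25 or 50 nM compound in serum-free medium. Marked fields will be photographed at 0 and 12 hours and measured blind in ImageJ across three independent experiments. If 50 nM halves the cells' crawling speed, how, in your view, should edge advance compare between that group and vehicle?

We should first ask whether 50 nM could slow the edge by removing cells, since it sits near the viability IC50. That value, however, reflects 48 hours of accumulated growth inhibition and death, and we stop at 12. With doubling slower than 24 hours, even freely growing cells increase by under about 40%. Confluence and serum withdrawal reduce that considerably, and divisions behind the edge contribute only partly to its advance. Mimicking halved speed would take substantial early death, which is unlikely and would show as rounding or gaps.

What else does our handling do? Removing serum also removes albumin, potentially increasing the free concentration of this lipophilic compound. That makes the monolayer's appearance at 12 hours worth noting, but does not itself imply rapid killing. Tip damage, the PBS rinse and matched solvent affect both groups alike.

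We should therefore expect edges at 50 nM to advance about half as far as vehicle edges, provided the vehicle wound is still open at 12 hours. For illustration, 150 µm per edge with vehicle would correspond to roughly 75 µm with compound, leaving a wider gap that mainly reflects slower crawling.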